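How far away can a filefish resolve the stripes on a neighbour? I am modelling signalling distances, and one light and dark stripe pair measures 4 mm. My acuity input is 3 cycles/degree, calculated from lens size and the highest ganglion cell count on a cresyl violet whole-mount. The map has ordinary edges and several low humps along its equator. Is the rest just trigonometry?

Most people would multiply stripe period by acuity by 57.3, which gives about 0.7 m. The geometry is fine, but those humps make the input doubtful.

Thick vitreous can stay stuck along the retinal equator and weaken the stain just where cells are most crowded. This can chop a streak into humps while sparing the edges. A peak two to three times too low would put your distance nearer 1.0 to 1.2 m, so 0.7 m is not even an upper limit. That factor is only loosely established, so measure again instead of multiplying by it.

Look between the humps. Are the cells as dark as peripheral ones? If they are faint, a finer grid will not help. Take another retina, clear the vitreous without scraping, check the equator especially, and confirm uniform staining before recounting. Believe the humps if clean retinas repeat them.

Recalculate acuity as √D/(2a), where D is peak cells/mm², a = arctan(1/(2.55r)) in degrees, and r is lens radius in millimetres. Then redo the distance, remembering that behavioural acuity usually falls below the anatomical value.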